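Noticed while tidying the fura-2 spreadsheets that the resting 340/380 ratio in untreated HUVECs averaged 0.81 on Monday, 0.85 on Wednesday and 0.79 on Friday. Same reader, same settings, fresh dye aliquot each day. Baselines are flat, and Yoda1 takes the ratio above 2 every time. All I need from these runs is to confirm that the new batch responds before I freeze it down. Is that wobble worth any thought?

No, that is ordinary day-to-day variation. All three means sit within about 4% of 0.82, which small differences in dye loading, background or temperature easily explain, and there is no trend across the week. Flat baselines and a Yoda1 response above 2 on three separate days tell me what I needed to know: the batch responds.

I'll put the resting range, peak ratio, Yoda1 concentration and passage number in the freezing record, so I have something to compare with the first thaw, and freeze the cells down while they are still at low passage.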